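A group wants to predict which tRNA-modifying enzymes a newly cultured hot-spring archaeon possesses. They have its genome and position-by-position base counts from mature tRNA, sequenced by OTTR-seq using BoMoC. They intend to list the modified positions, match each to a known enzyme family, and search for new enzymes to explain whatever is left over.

Unmodified G and C are misread more often than unmodified A and U, frequently above 5%. A universal 5% threshold would therefore send the group hunting enzymes for modifications that do not exist.

To allow for this, let t be the 75th-percentile rate for a given reference base. For k mismatches in n reads, calculate p = BetaCDF(t; k + 1, n − k + 1), then adjust by Benjamini–Hochberg.

However, each unmodified site has its own background rate b. Sampling error shrinks as 1/√n, while b − t stays fixed. Any site with b above t eventually becomes significant, so the required rate must also reflect the base.

Hence, base enzyme searches on sites with adjusted p < 0.05 and rates **exceeding 10% for G/C or 5% for A/U**, after discarding recurrent shadows near strong signals or in repeats. Hold lesser significant sites as moderate-confidence leads.

The argument justifies unequal thresholds, but the numbers come from experience. Plot each base's rates and raise its threshold if much background exceeds it.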